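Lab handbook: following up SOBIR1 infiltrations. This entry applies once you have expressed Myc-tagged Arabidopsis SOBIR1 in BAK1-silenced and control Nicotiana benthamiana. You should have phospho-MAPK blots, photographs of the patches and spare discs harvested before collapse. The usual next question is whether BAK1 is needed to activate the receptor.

BAK1 silencing lowers SOBIR1 abundance, although inactivating SOBIR1's kinase raises it.

1. Immunoprecipitate SOBIR1 from equal total protein and compare amounts, because receptor loss alone could weaken responses.
2. Co-express it with wild-type, D416N or C408Y BAK1, all untagged, in unsilenced plants. These dominant-negative variants compete with native BAK1 without removing it.
3. Adjust inocula until SOBIR1 levels match, so that supply cannot explain differences.
4. Divide its Pro-Q Diamond signal by its Sypro Ruby signal to obtain phosphorylation per receptor. Lower values and less death than with wild-type BAK1 support a role in activation.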